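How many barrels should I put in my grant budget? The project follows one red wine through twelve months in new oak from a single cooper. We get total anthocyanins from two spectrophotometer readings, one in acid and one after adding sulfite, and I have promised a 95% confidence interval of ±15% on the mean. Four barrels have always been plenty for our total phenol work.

A small difference between two larger readings magnifies variation in either, and your anthocyanin estimate becomes such a difference as pigment polymerizes. Even matched barrels can show a coefficient of variation (CV) of 30–50%, against 3% for phenols. Solve n = (t × CV/15)² with n − 1 degrees of freedom. A CV of 40% requires 30 barrels. Before budgeting for those or cutting anthocyanins, compare your assay with HPLC or pH-differential measurements on shared year-old barrel samples. Their lower CVs elsewhere, 3–10%, are unexplained and thinly supported, but confirming 10% would mean five barrels.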